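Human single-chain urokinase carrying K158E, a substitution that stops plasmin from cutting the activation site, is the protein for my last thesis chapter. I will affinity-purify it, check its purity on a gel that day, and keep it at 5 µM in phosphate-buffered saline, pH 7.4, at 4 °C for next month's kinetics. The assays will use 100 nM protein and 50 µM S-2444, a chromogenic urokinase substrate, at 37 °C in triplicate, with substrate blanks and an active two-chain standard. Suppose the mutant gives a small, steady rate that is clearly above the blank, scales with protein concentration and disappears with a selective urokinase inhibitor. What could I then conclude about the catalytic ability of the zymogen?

A rate above the blank would show that something in the tube cleaves S-2444, but must it be the single-chain protein? K158E removes the bond that plasmin recognises, yet resistance to plasmin does not guarantee that no molecule is ever activated. A trace of another protease could cut there slowly, and affinity purification rarely removes every contaminant. A month at 5 µM and neutral pH gives rare cleavage time to accumulate, even at 4 °C.

How much would matter? Suppose one molecule in a thousand becomes two-chain enzyme, giving 0.1 nM in the assay. At roughly ten turnovers per second, that releases 1 nM nitroaniline per second, or 3.6 µM per hour. With an extinction coefficient near 10,000 per molar per centimetre, I get about 0.036 absorbance units hourly in a standard cuvette. That is a small, steady, measurable rate. Would the gel warn me? A two-microgram load would contain just two nanograms of cleaved protein, and the gel precedes storage anyway.

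Do the other observations separate the possibilities? Contaminating two-chain enzyme scales with the amount of stock added and responds to a urokinase inhibitor, so they do not. Inhibition does make direct substrate cleavage by an unrelated protease unlikely. Spontaneous hydrolysis is covered by the blanks. Activation during the assay should bend the trace upwards, so linearity argues against that, while saying nothing about activation beforehand.

You could conclude that the preparation contains urokinase activity, and use the standard to set an upper limit on the mutant zymogen's activity under these conditions. Intrinsic catalysis may be real, but I am confident that this result alone would not establish it. To make that claim, treat the protein just before assay with Glu-Gly-Arg chloromethyl ketone, briefly enough to favour reaction with two-chain enzyme, and remove the excess. Process a sample spiked with two-chain enzyme alongside it. If both fall to the same nonzero rate, that residual activity can reasonably be assigned to the zymogen.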